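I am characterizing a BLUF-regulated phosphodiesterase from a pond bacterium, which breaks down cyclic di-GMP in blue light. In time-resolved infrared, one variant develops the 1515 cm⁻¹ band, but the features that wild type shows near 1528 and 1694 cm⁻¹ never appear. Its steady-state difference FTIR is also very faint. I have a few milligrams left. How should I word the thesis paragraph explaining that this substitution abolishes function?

Spend some of that protein on an activity assay with the light held on, and write the paragraph afterward. The variant could have a kcat/KM close to wild type despite both spectra.

The pulsed experiment tells you how much signaling state one excitation makes. Under a lamp, a two-state model gives a lit fraction of f = ΦσI/(ΦσI + 1/τ), with quantum yield Φ, absorption cross-section σ, photon flux I and lifetime τ. When τ is seconds, a tiny Φ can sustain a substantial f. The faint FTIR feels like corroboration, but it scales with f(light) − f(dark). Molecules that are switched on beforehand contribute nothing to it.

Do the following with wild type alongside.

1. Record the flavin absorption in darkness and during sustained illumination. A red shift of only a third of the normal size is still a reason to suspect activity.
2. Whatever that shows, measure initial rates under continuous blue light. This is the deciding measurement. For your enzyme, you can quench timed aliquots and quantify product by HPLC.
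3. Repeat in darkness and compare absolute rates per enzyme. A raised dark rate suggests a lit-like population, which would reduce both fold activation and the FTIR signal.
4. Vary the substrate and fit v = kcat[E][S]/(KM + [S]), provided the curve is hyperbolic. Give kcat, KM and their ratio, because normal efficiency can conceal slow turnover.
5. If you use a continuous optical readout instead, check it against quenched samples, adding detection reagents after illumination.

For now, you could write: "Time-resolved infrared detected no signaling state, and light-induced structural changes were small. Activity under steady illumination remains undetermined."

The basis for this caution is narrow and comes from a different enzyme. Neither explanation has been quantified, so your variant may well prove inactive, but you need the assay to say so.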